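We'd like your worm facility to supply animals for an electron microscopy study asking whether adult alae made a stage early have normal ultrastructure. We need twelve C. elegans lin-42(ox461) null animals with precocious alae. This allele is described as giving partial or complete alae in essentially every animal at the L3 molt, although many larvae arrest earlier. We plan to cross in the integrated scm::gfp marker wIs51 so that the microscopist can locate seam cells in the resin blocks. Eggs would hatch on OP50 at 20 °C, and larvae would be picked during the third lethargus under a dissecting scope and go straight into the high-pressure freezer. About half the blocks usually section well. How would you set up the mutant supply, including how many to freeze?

Work backwards from twelve usable animals. With one worm per block and half the blocks sectioning well, twenty-four gives you twelve only on average, leaving you short about four times in ten. Thirty-six cuts that risk to a few percent or less, and further blocks add little. But this assumes that every frozen animal has alae.

Early arrest doesn't threaten that assumption, because those larvae never reach your picking stage. It just means starting with more eggs. Partial alae are workable if you section the right region, and OP50 at 20 °C gives no particular cause for concern.

The marker needs more thought. The nearly complete penetrance describes the original strain, whereas your cross introduces a multicopy array active in the very cells that make alae, along with a new genetic background. Either might weaken a timing phenotype. That is only a risk, but you wouldn't notice it under a dissecting scope. And what would you gain? GFP generally survives conventional osmium and epoxy processing poorly, while seam cells can be recognised by their lateral position and junctions. The cross offers too little in return.

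Now move the picking time in each direction. Early in lethargus, the new cuticle is still being built, so unfinished ridges could pass for abnormal ones. Much later, another molt could confuse which cuticle you are examining. Since lin-42 mutants molt irregularly, stillness alone is a poor clock. Shedding of the third cuticle is a better landmark.

I would supply the unmarked ox461 strain, starting several hundred eggs on staggered days and following individual larvae, then freeze thirty-six singly as they begin shedding the L3 cuticle. Beforehand, examine about twenty identically picked siblings by Nomarski optics, and proceed once nearly all show alae extending through the region you intend to section. I am fairly confident this will deliver your twelve, although I cannot say whether the marker would really have interfered.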